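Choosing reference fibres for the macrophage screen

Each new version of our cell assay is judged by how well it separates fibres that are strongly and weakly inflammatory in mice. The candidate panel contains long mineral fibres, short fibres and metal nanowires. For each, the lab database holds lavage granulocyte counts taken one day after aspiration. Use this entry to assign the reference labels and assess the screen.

Labels copied straight from the counts could make a correct screen appear wrong. A long mineral fibre may injure the lung severely while yielding fewer lavage cells than a gentler material, and its signal in culture would then be called a false positive.

1. Obtain unlavaged lungs for each fibre and its controls at the matching dose and time. Sections reveal cells that washing leaves behind.
2. Stain all lobes with haematoxylin and eosin, because a single lobe can miss scattered lesions.
3. Grade infiltrates, early granulomas and interstitial thickening under code on an agreed scale, so that the counts cannot sway the reader.
4. Label a fibre strong when grade and count are both high, and weak when both are low, since a low count alone is ambiguous.
5. List fibres with marked lesions but modest counts separately as unresolved. Using them as negatives would penalise the screen unfairly.
6. Calculate screen performance from the resolved labels, and show both readouts for the rest. Never adjust the counts, because the bias is poorly documented and retention in congested tissue is only a proposed cause.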